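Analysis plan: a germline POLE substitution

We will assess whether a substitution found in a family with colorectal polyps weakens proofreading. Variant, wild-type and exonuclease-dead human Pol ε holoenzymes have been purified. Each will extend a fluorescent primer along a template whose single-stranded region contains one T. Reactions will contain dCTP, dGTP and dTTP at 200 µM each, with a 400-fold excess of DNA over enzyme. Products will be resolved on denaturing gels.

Read-through can conceal a proofreading defect when the test base is C and dGTP is withheld. Wild-type human Pol ε then inserts mainly A and continues about as often as exonuclease-dead enzyme. Our test base is T, where proofreading is expected to suppress read-through at these nucleotide concentrations, so we will make the standard comparison.

1. We will match the three preparations by polymerase activity with all four dNTPs, so that equal amounts of activity enter each reaction.

2. We will run the reactions lacking dATP at 37 °C and stop aliquots at one, two, three and four minutes. The planned DNA excess makes it unlikely that a released enzyme will return to a stalled product.

3. For every lane, we will subtract background and quantify the stalled and full-length bands. Percent bypass will equal 100 × full-length / (full-length + stalled). Unextended primer will not enter the calculation.

4. We will confirm that products build up, ample primer remains and the percentage is stable, then average the four values. An upward drift suggests rebinding and will prompt a repeat with less enzyme or shorter incubations.

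5. We will verify that exonuclease-dead bypass clearly exceeds wild-type bypass. Experience differs among laboratories, and evidence across sequence contexts is limited, so these control lanes will establish that our substrate works.

6. We will compare the variant with both controls across independent reactions. Bypass reproducibly above wild type and near the exonuclease-dead value will be read as consistent with impaired proofreading. Bypass near wild type will be reported as no detectable defect on this template.

The report will give each enzyme's mean and spread. It will present them as a relative ranking under forced conditions, without converting them into a cellular mutation rate or a cancer risk for the family.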